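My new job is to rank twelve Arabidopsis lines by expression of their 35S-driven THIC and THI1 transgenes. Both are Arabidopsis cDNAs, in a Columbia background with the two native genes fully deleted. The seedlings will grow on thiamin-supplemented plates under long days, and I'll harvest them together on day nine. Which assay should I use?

My first thought is that shared sequence could merge two pools, letting one obscure the other. Something similar happens when pulling down all copies of a protein complex buries a change in the few bound to a kinase. With THIC and THI1, native transcripts apparently decline and offset the transgenes, so thiamin-rich lines can look unremarkable.

That requires native genes that make RNA, however, and these plants have none. Every THIC or THI1 message must come from a construct.

Standard coding-region qPCR will therefore do. I'll use DNase-treated RNA from three plates per line, normalise to stable reference genes, and rank the lines for each gene directly from those values.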